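A marker seems exclusive only among the things it has been tested against. In a new setting, it may select others too.

In inflamed mouse skin, several standard macrophage markers also appear on cells bearing the neutrophil marker Ly6G. These probably have a different ancestry, yet unless Ly6G is stained, they and their activities are assigned to macrophages.

Similarly, the genetic tool Cdh5-CreERT2 is used to delete genes in blood vessel lining. In skin it also works in cells that wrap nerves, so altered nerve branching may be wrongly blamed on vessels. Both cases need an independent identifier.

**Exercise**

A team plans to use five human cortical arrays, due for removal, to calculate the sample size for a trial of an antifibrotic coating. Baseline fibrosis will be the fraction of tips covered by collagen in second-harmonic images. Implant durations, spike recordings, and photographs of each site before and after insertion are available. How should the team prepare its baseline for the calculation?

**Solution**

The baseline depends on one marker, so any unrelated tissue carrying it raises the estimate. Collagen corresponds to the macrophage markers or Cdh5, and the overlooked population is normal pia. This membrane can tear away at removal and cover the tips. No coating could prevent collagen that predates it, so the team could expect too large a benefit and enrol too few participants.

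Establish the tissue's origin first. Collect tiled stacks before cleaning, trace vessels from the tip side, and overlay them, mirrored, on the pre-insertion photograph. Matching vessels indicate pia. Because this tissue can move, identity alone is insufficient: look for large spikes, early and late, to support displacement over failed penetration. Label each electrode's covering pial, probably fibrotic or unresolved. Exclude pial tissue, and calculate the sample size with and without unresolved electrodes.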